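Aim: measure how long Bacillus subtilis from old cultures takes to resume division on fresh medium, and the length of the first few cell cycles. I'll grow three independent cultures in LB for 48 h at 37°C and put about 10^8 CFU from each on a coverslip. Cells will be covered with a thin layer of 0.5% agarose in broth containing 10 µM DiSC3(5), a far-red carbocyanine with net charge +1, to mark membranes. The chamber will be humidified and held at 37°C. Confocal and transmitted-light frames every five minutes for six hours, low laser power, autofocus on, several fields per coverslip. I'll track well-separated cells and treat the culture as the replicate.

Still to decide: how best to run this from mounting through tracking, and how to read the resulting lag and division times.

DiSC3(5) is a lipophilic cation that accumulates in cells according to membrane potential. A potential of 120–150 mV would concentrate it roughly a hundredfold or more, with further partitioning into the membrane. Could that disturb growth? At this dose it very likely will. Around 1 µM is usual for brief measurements, and heavy loading impairs membrane energetics in B. subtilis. Here cells sit in ten times that for six hours, taking up more just as they re-energise.

I should expect prolonged lags, slow cycles or no division at all, which I could easily mistake for an effect of culture age. Low laser power won't prevent chemical toxicity, and all three replicates would share it.

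Transmitted light is enough to follow elongation and separation. If I need to see septa within chains, I can try a low dose of FM 4-64, accepting it only if timings match unstained pads from the same culture. I'll also dilute roughly a hundredfold, since 10^8 cells would crowd the coverslip.

Time zero will be contact with fresh medium. I'll record first elongation, first division and subsequent intervals, score spores separately, retain non-dividers as censored observations, and summarise each culture. Healthy cycles should eventually approach roughly 20–30 minutes.

Timings obtained in 10 µM DiSC3(5) cannot be read as normal recovery, so I'll leave it out and take lag and division times from unstained cells.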